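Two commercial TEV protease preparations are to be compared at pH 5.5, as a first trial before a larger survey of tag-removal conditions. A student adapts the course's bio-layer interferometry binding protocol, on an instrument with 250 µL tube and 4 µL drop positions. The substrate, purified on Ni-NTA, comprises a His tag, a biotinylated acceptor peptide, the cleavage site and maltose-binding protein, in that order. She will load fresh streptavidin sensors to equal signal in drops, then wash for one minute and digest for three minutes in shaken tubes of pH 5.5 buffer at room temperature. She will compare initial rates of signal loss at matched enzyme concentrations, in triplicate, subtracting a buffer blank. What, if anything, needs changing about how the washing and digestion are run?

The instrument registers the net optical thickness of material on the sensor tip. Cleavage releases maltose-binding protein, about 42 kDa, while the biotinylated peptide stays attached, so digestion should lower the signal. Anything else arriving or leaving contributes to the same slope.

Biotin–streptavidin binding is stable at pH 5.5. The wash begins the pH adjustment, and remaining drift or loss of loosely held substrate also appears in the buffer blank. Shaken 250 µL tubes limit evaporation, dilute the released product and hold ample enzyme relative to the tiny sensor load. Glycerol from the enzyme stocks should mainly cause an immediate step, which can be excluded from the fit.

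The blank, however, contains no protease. What matters is whether that omission could make one preparation look faster than the other. Some enzyme may stick to the tip and offset a little of the signal loss. But both preparations are TEV protease, used at matched concentrations in the same buffer on fresh sensors loaded to equal signal. Any sticking should therefore be broadly similar, shifting both slopes in the same direction. She wants a first comparison before a larger survey, and a largely shared offset does little harm to that. Enzyme bound at the cleavage site is there only briefly, whereas every cut permanently removes most of a substrate molecule's mass.

Nor does the His tag make the acidic wash a problem. Its grip on nickel weakens at pH 5.5, but its job ended with purification. On the sensor the substrate is held through biotin, so it will stay in place through one minute of washing and three of digestion unless it is cut. The blank-corrected decline should thus report cleavage, and the triplicates will show whether a difference exceeds the scatter.

Nothing about the washing or digestion needs changing. She should run both in the shaken tubes as planned, fitting the initial slopes just after the transfer step.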